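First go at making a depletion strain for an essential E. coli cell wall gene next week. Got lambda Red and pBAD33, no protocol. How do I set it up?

Put the gene on pBAD33 first, then delete the chromosomal copy while arabinose keeps the cells alive. Include a ribosome binding site, because pBAD33 lacks one, and use a strain that can't consume arabinose, such as BW25113.

Assuming your Red plasmid is pKD46, grow cells carrying both plasmids at 30 °C with ampicillin (100 µg/ml), chloramphenicol (20 µg/ml) and 0.2% arabinose, which induces both Red and your gene. At an OD600 of 0.5, make them electrocompetent and introduce a few hundred nanograms of DpnI-treated kanamycin cassette with 50 bp homology arms. Choose arms absent from the plasmid insert, and preserve neighbouring genes, since many cell wall genes sit in operons.

Recover for two hours with arabinose, avoiding SOC because it contains glucose. Plate at 37 °C on kanamycin (25 µg/ml), chloramphenicol and arabinose. Confirm both junctions by PCR, loss of ampicillin resistance and failure to grow on 0.2% glucose, then freeze stocks promptly, as suppressors arise readily.

To deplete, wash log phase cells twice and dilute 1:100 into glucose medium beside an arabinose control. Expect shape defects or lysis after several generations, and dilute again if they near stationary phase first. If a verified deletion grows on glucose, weaken the ribosome binding site or move the construct to a single chromosomal copy.

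If cells look sick with arabinose, overexpression may be mimicking depletion. Check by inducing your construct in the wild type beside an empty vector control. If it does harm, use the lowest dose that gives the deletion normal growth and shape, testing zero too (without glucose), since leaky expression may suffice.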